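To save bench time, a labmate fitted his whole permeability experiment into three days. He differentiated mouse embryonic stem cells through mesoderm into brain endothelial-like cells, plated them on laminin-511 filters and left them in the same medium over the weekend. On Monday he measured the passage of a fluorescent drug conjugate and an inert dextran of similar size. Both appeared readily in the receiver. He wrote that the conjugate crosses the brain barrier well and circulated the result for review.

The claim does not follow, because the inert dextran crossed readily too. Three-day-old monolayers of this kind have less than half their eventual electrical resistance. A short protocol can work with human iPSC derivatives, but these mouse cells require roughly a week of daily care. His signal may be mostly leakage.

The most important repair is to wait for a measured plateau, and the next is to change the coating. Although brain endothelium secretes laminin-511, collagen IV with fibronectin makes a barrier about twice as resistant.

For the repeat, he should prepare 12-well PET filters (1 µm pores) with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Strained cells go on at 1 × 10⁶/cm², in mouse brain endothelial medium supplemented with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. The well beneath receives equal volumes of endothelial and astrocyte-conditioned media, containing bFGF, retinoic acid and 1.4 µM hydrocortisone, with 10 µM Y-27632 on the seeding day.

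He must then exchange the medium every day, keeping retinoic acid in it, and record resistance, subtracting the blank and multiplying by area. He should schedule transport for day 7 or 8 and shift it within days 5–10 according to when the values stabilize. Only filters at or above 300 Ω·cm² should be used. As this is an antibody criterion, the dextran should stay in as a check.

For each substance, the accumulation rate divided by area and donor concentration gives Papp. Applying 1/Pe = 1/Papp − 1/Pblank, with a cell-free filter as the blank, isolates the monolayer. He can claim transport beyond leakage only if the conjugate's Pe clearly exceeds the dextran's.

Support for these settings is confined to one line in one laboratory. He should chart his own line first, trying laminin-211 alongside, and verify any positive finding in animals.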